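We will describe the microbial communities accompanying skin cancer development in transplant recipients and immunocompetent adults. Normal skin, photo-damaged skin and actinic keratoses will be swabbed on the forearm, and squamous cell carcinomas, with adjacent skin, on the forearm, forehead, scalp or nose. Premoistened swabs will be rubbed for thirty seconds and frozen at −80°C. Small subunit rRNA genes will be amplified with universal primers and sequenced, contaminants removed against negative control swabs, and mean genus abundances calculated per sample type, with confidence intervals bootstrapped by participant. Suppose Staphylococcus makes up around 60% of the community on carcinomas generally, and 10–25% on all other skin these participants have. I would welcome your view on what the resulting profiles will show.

The carcinomas come partly from the head, whereas normal skin, photo-damaged skin and keratoses come only from the forearm. Since oily and dry sites carry different communities, body site could in principle masquerade as a tumour effect. For that to happen here, however, non-tumour skin on the head would need to approach 60% Staphylococcus. It lies at 10–25%, like all the other skin, so site could shift the comparison by at most about 15 percentage points against a gap of 35–50. The adjacent swabs also provide a comparison matched for both site and person.

Sampling is uniform, and bootstrapping by participant properly handles repeated swabs. Extraction and primer biases may move the exact percentages, but they apply across sample types and should not erase so large a difference.

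The profiles should show Staphylococcus dominating the carcinomas at roughly 60% of the community, compared with about 10–25% on normal, photo-damaged, keratotic and tumour-adjacent skin, with the other genera together making up a correspondingly smaller share on the tumours.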